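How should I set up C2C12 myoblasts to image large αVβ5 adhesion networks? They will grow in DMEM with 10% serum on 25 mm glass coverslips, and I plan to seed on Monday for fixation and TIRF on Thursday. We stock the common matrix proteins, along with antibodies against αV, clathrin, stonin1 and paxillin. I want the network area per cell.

Best answer: You need a large assembly by a fixed day, and the natural way to pick a surface is to look up what its receptor binds. But binding data only tell you that two molecules can engage. How long cells take to build something big from them has to be observed.

Here the lookup gives vitronectin, on which large networks take about ten days. On Thursday you would probably find focal adhesions and perhaps small patches, and might decide that your cells can't make networks.

Use fibrillar collagen I, which gives them in one to three days in serum-grown C2C12, for unknown reasons. On ice, mix eight volumes of rat-tail collagen (3–4 mg/mL) with one of 10× DMEM and one of 10× bicarbonate/HEPES buffer, and check that the pH is near 7.4. Spin at 9,000 g for 3 minutes at 4 °C, then spread it very thinly on cold coverslips, since TIRF reaches only 100–200 nm. Leave it for 5 minutes on ice, polymerize for 30 minutes at 37 °C in 5% CO₂, and keep it wet until seeding.

Outline the interconnected structures that carry αV and stonin1 but no paxillin. Most of their area lacks clathrin, so measure clathrin plaques separately, inside that outline.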